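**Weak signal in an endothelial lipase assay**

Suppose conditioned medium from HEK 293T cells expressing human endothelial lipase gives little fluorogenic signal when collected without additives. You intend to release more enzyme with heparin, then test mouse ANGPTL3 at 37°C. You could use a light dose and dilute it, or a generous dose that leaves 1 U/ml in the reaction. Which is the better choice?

The generous dose would defeat the assay. At 1 U/ml, heparin stops ANGPTL3 from inhibiting and can make the enzyme lose activity sooner at 37°C. Beside a heparin-free control, that loss can pass for inhibition. A control with equal heparin corrects the comparison, but ANGPTL3 stays blocked.

Choose the light dose. Collect at 0.1 U/ml and dilute to 0.008 U/ml in every reaction, controls included. Preincubate them all for 30 minutes at 37°C, and take inhibition as 1 − (ANGPTL3 reaction rate / control rate).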